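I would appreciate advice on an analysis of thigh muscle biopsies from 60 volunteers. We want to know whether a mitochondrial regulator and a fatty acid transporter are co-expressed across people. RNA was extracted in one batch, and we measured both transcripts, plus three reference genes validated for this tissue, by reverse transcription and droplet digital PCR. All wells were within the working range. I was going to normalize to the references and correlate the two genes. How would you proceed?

Your numbers come from droplet digital PCR, where each concentration is estimated from that target's own fraction of positive droplets. No sequencing library or read total enters the calculation.

That matters because the same question needs extra care in bulk RNA-seq. There, many genes fail to track library size proportionally, and global scaling can leave depth trends that invent or obscure correlations. One then tests each normalized gene against log library size and, where needed, adjusts each gene separately. Your assay has no library size to test or remove, so follow your original plan.

1. Take the Poisson-corrected concentrations from the instrument software, and average any technical replicates.
2. Divide each target by the geometric mean of the three references, then take logs.
3. Plot one target against the other and look for outliers.
4. Report Pearson's correlation with a confidence interval, or Spearman's if the relationship is curved but monotonic.

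As with any ratios sharing a denominator, confirm that reference noise is small beside the variation in your targets. When interpreting the result, remember that biopsies can differ in fibre type.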